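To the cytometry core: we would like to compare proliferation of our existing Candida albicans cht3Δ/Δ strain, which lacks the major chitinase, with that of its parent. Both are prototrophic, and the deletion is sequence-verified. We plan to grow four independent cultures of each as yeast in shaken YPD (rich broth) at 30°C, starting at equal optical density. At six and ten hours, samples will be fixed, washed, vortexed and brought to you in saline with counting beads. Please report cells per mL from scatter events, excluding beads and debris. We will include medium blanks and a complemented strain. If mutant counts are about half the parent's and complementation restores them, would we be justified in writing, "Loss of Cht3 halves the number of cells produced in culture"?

Let's follow a cell from the flask to the count. Both strains are prototrophic and in rich broth, so a nutritional marker shouldn't separate them. YPD at 30°C favors yeast growth, four cultures will show the variability, and two time points help reveal whether one strain is leveling off.

Now the cell buds, finishes cytokinesis and has a daughter, still joined to it by a chitin-containing septum. Releasing that daughter takes chitinase, and you've deleted the major one. So I'd expect the mutant to leave more cells attached in pairs, chains or clusters, even if it divides at a normal rate.

Would the preparation pull them apart? Fixation preserves those connections, and washing and vortexing can disperse loose clumps but can't be relied on to break shared wall. Each attached group then passes our laser as one event. The beads tell us what volume we sampled, and the blanks identify background, but neither tells us how many cells an event contains. A singlet gate would just discard the groups, and scatter is too ambiguous to count their members reliably.

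Could that be enough to explain your result? If mutant events averaged twice as many cells as parental events, identical cell production would give exactly half the count. That only takes something like pairs instead of singles. And restoring CHT3 should restore separation, so complementation would rescue the count under either explanation. Equal starting optical density doesn't settle it either, since that isn't a direct cell count and clustering can alter it.

There could still be a real growth defect, but we'd need cells per event to see it. Sonication might help, though we'd have to show that it separated everything without destroying cells. Looking at the samples is more direct.

So no, those results alone wouldn't justify the sentence. Keep the culture design, and add microscopy with a wall stain such as calcofluor white on the same fixed suspensions, including the inocula. Count cell bodies in a few hundred objects per sample, using one rule for buds across all three strains, and multiply our events per mL, with clusters included, by the mean cells per object. Write that Cht3 loss halves cell production only if the corrected increase from the inoculum is still halved.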